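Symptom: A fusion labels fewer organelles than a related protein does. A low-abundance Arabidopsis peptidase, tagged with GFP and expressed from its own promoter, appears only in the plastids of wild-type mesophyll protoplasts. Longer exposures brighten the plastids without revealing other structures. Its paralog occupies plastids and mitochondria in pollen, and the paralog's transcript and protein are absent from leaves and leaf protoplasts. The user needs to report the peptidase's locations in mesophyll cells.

The plastid pattern is probably correct. A weakly expressed protein can escape detection in one compartment when a more abundant, redundant paralog is present in the same cells. That circumstance calls for imaging the native-promoter fusion in the paralog's knockout next to wild type, backed by a strong-promoter test. Here the paralog is already absent from the cells being imaged. Knocking it out would remove no protein from them, so continue with routine localization in wild type.

1. Confirm that the fusion is in frame and that the tag leaves the amino-terminal targeting region free.
2. Prepare protoplasts from healthy leaves and transfect them with the native-promoter construct. Keep a portion without the construct as a control.
3. About 24 hours later, stain both portions with a mitochondrial dye whose emission can be separated from GFP and chlorophyll. Choose intact cells for imaging.
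4. Set the background threshold from the dye-only cells, and check them for bleed-through into the GFP channel. Keep those settings for the transfected cells.
5. Take one exposure that leaves the plastids unsaturated and another suited to faint structures, with control images for each.
6. Compare GFP with chlorophyll and the dye in single optical sections. Projections can make a mitochondrion above a plastid appear labeled.
7. Repeat with independent preparations, recording the fraction of transfected cells with signal in each compartment.

If GFP exceeds background only in plastids, accept the result and close the issue. Report that the peptidase was detected in plastids of wild-type mesophyll protoplasts under its native promoter, with no detectable mitochondrial signal. Limit the statement to that cell type. Related proteins often have different destinations, and the paralog's distribution in pollen does not indicate a fault in this experiment.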